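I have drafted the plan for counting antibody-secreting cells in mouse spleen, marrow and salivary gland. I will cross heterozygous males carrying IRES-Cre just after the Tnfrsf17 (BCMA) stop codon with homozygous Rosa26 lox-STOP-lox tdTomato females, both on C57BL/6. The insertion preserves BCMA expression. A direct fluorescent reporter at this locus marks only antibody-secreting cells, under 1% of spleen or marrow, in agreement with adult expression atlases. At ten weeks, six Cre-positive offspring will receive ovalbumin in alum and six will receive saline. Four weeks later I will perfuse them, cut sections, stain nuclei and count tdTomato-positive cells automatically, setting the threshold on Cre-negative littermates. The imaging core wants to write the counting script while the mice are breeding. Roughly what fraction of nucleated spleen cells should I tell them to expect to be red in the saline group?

The figure of under 1% describes cells expressing BCMA at the moment you look. Your cross records something broader, because once Cre removes the stop cassette, that cell and all its descendants stay red whether or not they ever express BCMA again. The two fractions will agree only if the locus has been essentially silent in other lineages from conception to fourteen weeks.

Accumulation of labelled plasma cells is a small concern, since they divide little, many die quickly, and the survivors are cells you want to count. Recombination of the reporter in the father's germline is excluded because it comes from the mother. Preserved BCMA expression makes altered plasma-cell survival unlikely, and Cre-negative littermates will handle autofluorescence and leak through the stop cassette. They cannot tell you where inherited Cre has acted.

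Could the locus be active earlier, or weakly elsewhere? Neither adult atlases nor the direct reporter in adult tissue exclude that. Expression too faint to see directly can supply enough Cre to turn Rosa26 fully on. BCMA is a B-lineage gene, and B cells make up roughly half the spleen, so recombination in just a tenth of them would give about 5% red cells, swamping your target. A brief pulse in blood stem cells or the early embryo could label most or all of the spleen. Raising the threshold would not reliably rescue this, because brightness no longer reports BCMA. Any increase after ovalbumin could disappear into that background, and a script built for isolated bright cells would fail on touching ones.

I can't give you a dependable fraction, and I would not promise the core under 1%. Tell them it could be tens of percent, up to nearly every cell, although these facts do not establish that such labelling occurs. Have them hold off on the script until you have sectioned a spleen from a spare, unimmunized Cre-positive weanling and stained it for CD138. If red cells extend well beyond the plasma cells, this cross cannot provide your count.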